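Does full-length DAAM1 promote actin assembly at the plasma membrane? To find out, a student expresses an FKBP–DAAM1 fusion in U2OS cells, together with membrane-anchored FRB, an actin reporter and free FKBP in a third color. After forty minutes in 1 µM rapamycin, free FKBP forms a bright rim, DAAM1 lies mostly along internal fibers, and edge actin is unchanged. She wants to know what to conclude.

Free FKBP moved, but DAAM1 stayed on the fibers. The drug and anchor therefore work, while DAAM1's activity at the membrane remains untested.

Capture requires diffusion to FRB, so its rate scales roughly with the unbound fraction of the protein. If actin keeps that fraction small, delivery is slow, and waiting a day risks toxicity. Removing the filaments should free DAAM1, but the removal must be reversible because assembly is the readout. The steps follow from this.

1. Record a baseline, then add 1 µM rapamycin with 500 nM latrunculin A.
2. Image at least once a minute for about 15–20 minutes, until short-lived, micron-sized actin nodes appear and DAAM1 reaches the membrane.
3. Wash three times within three minutes in warm, latrunculin-free medium containing 1 µM rapamycin, and leave the cells in it.
4. Image immediately, since regrowth begins within two to three minutes.

Compare with cells pulsed and washed without rapamycin. Extra edge actin and less central actin indicate redirected regrowth, though they do not prove that DAAM1 itself polymerizes it.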